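To count ovarian granulosa cells in fetal mice, embryologists look for cells that contain the protein Foxl2 but lack Sox9. In gonads undergoing sex reversal, however, another population can expand and satisfy the same rule, inflating the count. A marker's reputation extends only to the cells against which it was tested.

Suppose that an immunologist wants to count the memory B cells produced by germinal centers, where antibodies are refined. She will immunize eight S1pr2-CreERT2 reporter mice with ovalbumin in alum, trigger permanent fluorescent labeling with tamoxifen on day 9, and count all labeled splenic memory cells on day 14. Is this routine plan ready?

Again, one marker is being trusted to pick out a population from among its relatives, and any relative that shares it will join the total. Here S1pr2 stands where Foxl2 did, and the extra cells are activated B cells that become memory without entering a germinal center. She risks overstating output.

About half of the labeled memory cells may arise this way, even with later tamoxifen. Laboratories' results are mixed, so she should measure the share herself. Keeping only cells that have switched antibody class discards over half the genuine ones, while selecting for antigen binding can favor the intruders.

Embryologists can try another stain, but her question concerns a cell's past, so she needs a record of division. She should use a ZsGreen reporter with Vav-tTA and tetO-H2B-mCherry, giving doxycycline for six days from day 6. Each division then halves the red signal. Labeled memory cells as dim as germinal center cells count as predominantly germinal center-derived, and the bright ones should be reported separately.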